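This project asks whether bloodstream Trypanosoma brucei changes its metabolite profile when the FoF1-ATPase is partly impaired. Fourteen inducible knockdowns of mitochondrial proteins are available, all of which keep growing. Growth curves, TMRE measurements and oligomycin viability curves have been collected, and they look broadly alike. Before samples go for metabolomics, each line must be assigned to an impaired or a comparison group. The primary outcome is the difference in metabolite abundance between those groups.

Assignment will begin with sensitivity to carboxyatractyloside, which blocks the carrier importing the enzyme's ATP. Spare capacity hides partial loss from growth and TMRE, and oligomycin shifts are small, so existing data could put impaired lines in the comparison group and dilute the metabolic contrast. We will calculate EC50(uninduced)/EC50(induced) and flag log ratios exceeding parental variation. Because supporting evidence is sparse, a known subunit knockdown will check the assay. Blue native and carrier immunoblots will verify both groups. Shift size will not serve as a measure of complex loss.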